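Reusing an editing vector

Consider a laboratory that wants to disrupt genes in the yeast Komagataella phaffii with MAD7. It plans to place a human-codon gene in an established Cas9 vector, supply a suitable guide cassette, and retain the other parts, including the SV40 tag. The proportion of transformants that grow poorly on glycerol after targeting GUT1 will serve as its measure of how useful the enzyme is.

A quick reading of those plates would dismiss MAD7 as a feeble enzyme, when most of the shortfall comes from its nuclear localization signal. SV40 serves Cas9 well, yet on human-codon MAD7 it typically yields a few percent GUT1 disruption. The signal of the yeast protein Set7 yields over half, perhaps by restricting nuclear MAD7 to a level that cells withstand. Coding sequence also counts: a host-optimized gene can fail despite Set7, so every recoding needs a fresh assay. Before judging the enzyme, replace SV40 with a single C-terminal Set7 signal on the human-codon gene.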